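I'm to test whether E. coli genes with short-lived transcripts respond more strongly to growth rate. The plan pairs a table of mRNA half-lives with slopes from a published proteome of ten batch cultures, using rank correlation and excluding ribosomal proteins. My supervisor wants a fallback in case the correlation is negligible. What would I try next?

I could change the statistic or the exclusions, but every variant would reuse one experiment. Anything that shifted that experiment as a whole would survive my reanalyses and make them agree. Vaccine researchers face something similar: antibody potency can differ inexplicably between identically immunized rabbit cohorts, so relying on one archived cohort can conceal a real vaccine difference.

This proteome is my archived cohort. Even the direction of a gene's slope often depends on the study, probably because of noise and the conditions chosen. I might call two things unrelated when I had just measured one poorly.

My fallback, worth running whatever the first result, is better slopes. I'll fit log copy fraction against growth rate separately in every wild-type, steady-state dataset with a twofold range or more, including chemostats, and take each gene's inverse-variance weighted mean. Then I'll plot the correlation against the number of conditions, using about 100 random subsets per size. If its magnitude is still climbing, I'll tell my supervisor that noise is probably still hiding part of it.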